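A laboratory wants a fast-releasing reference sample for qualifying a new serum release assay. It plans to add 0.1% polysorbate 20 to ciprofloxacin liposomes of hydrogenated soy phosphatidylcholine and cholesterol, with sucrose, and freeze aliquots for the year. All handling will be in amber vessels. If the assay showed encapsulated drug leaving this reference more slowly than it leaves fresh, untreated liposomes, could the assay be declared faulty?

Light can degrade ciprofloxacin, but the amber vessels take care of that. The weakness is that the reference earns its label in one state and is stored in another. An additive's effect in liquid need not survive freezing, which can clump vesicles or crystallize their contents, so that less dissolved drug is available to escape.

Here the ciprofloxacin crystallizes, and the supposedly fast reference becomes a slow one. The laboratory would be rejecting an assay for giving the right answer.

In frozen preparations of these liposomes, polysorbate 20 and Brij 30 mainly add a burst of free drug, while the remainder leaves at about half the unfrozen rate. Changing to polysorbate 80 would be worse, because for unknown reasons it agglomerates the lipid despite sucrose, which those two do not. The laboratory should make its fast reference without freezing, using 0.2–0.4% polysorbate 20 under hypotonic conditions. It should measure free drug at time zero in every sample, and express subsequent release as a percentage of what was still encapsulated then.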